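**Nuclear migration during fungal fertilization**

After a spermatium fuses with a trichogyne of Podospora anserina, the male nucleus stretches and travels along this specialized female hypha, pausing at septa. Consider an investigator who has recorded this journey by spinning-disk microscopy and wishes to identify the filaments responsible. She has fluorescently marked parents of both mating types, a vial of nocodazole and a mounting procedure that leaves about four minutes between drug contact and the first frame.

Her first task is to find a concentration that removes microtubules within those minutes. The 50 µM customary for budding yeast is a poor guide. Podospora bundles can withstand 175 µM, and rapid, nearly complete loss takes approximately 350 µM. The reason is unknown. Migration along surviving bundles would falsely suggest that microtubules are dispensable.

The stock must be strong enough to reach this range:

Final DMSO (%) = 100 × final drug concentration ÷ stock concentration.

With both concentrations in millimolar, 0.35 mM drug from a 33 mM stock gives about 1.1%. Controls receive the same percentage. Each dilution is made immediately before use and inspected for precipitate.

Females expressing tubulin-GFP are mounted in approximately twofold steps spanning 30 to 350 µM, and the lowest concentration that abolishes bundles by the first frame is adopted. Trichogynes themselves must be examined, since their bundles are thicker than those of vegetative hyphae. Support for these doses is narrow and reports are inconsistent, so every laboratory should verify them.

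Migration is then scored with both labels visible, and reversibility is tested by washout.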